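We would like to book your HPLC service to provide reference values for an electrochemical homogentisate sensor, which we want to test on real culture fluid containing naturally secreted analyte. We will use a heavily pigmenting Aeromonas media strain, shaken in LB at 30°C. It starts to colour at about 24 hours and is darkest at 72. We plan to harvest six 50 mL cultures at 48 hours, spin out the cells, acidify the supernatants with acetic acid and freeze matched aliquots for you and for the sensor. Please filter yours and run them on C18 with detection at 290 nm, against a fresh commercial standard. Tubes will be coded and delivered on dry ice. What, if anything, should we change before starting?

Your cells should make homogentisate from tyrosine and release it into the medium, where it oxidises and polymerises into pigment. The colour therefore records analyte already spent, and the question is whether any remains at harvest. To answer that, I need to know how far colour lags behind the free compound. Secretion comes first, oxidation next and polymer growth last, so the precursor should crest before the pigment does. If the last step is slow, a flask could deepen in colour for days with no homogentisate left in it. Choosing the middle of the darkening period is therefore a gamble, and the risk lies in being late.

The order of events does not give the size of that lag. What has been found experimentally is that the useful period is brief and centred on the first tint. Waiting even until 36 hours tends to lose most of the signal. The evidence covers few strains, so your own timing deserves a quick check.

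Please harvest when brown colour first appears, around 24 hours, and process the supernatants immediately as you describe. I would take two precautions. First, let us assay one flask every six hours from 18 to 36 hours to locate its maximum. Second, keep the sensor aliquots cold and acidic until reading, so that they still match ours. I am confident about moving earlier, and less sure of the exact peak hour.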